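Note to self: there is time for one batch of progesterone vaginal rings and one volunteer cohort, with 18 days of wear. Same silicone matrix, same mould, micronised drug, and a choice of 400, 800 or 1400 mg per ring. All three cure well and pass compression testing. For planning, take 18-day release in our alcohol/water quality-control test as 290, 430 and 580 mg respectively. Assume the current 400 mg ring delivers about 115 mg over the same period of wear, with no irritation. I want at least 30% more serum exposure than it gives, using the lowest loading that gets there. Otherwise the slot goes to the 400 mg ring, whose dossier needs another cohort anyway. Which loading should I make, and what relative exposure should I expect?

The quality-control figures rise roughly with the square root of loading, as expected when drug diffuses out through a growing depleted layer of silicone. Taken at face value, they promise about 48% more from 800 mg and twice as much from 1400 mg. But alcohol and water carry progesterone away readily, so that test measures how fast the matrix can supply drug when almost nothing outside holds it back.

During wear, the same 400 mg ring delivers only 115 mg instead of 290 mg. Exhaustion cannot explain that, since most of the drug remains. Curing and mechanical strength are satisfactory, and there is no irritation to suggest disturbed tissue. The likeliest bottleneck is the passage of poorly soluble progesterone through a little vaginal fluid and into tissue. Extra crystals cannot speed that step, because the silicone is already saturated and the mould fixes the surface area.

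We can estimate the remaining benefit by treating the matrix and the body as two resistances in series. Matrix diffusion time grows with the square of the amount released, so supplying 115 mg takes about 16% of the 18 days. The other 84% belongs to the outside step, which loading does not change.

Repeating that calculation with the faster matrices gives about 125 mg from the 800 mg ring and 130 mg from the 1400 mg ring. Even eliminating matrix resistance gives only about 136 mg, short of the 150 mg you need. Alcohol could be speeding diffusion within the silicone, which would make these estimates pessimistic, but that effect would have to be large to close the gap.

Make the 400 mg ring and use the cohort for its dossier. With unchanged clearance, I would expect relative serum exposures of about 1.1 for 800 mg and 1.15 at best guess for 1400 mg. Those are model estimates, but I am fairly confident that neither loading reaches 1.3.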